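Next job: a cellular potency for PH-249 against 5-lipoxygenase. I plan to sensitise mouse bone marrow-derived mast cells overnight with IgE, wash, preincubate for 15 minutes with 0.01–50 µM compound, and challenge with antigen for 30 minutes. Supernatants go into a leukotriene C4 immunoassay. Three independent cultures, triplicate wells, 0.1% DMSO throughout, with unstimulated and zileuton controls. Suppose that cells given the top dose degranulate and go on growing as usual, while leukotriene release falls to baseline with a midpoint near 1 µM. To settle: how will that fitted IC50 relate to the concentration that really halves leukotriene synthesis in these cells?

Could the fall simply reflect damaged cells? They would have to be badly impaired at around 1 µM, yet at fifty times that dose they still degranulate and keep growing, so toxicity cannot explain the curve. Normal degranulation also shows that antigen signalling is working. Leukotriene C4 is made on demand and exported, with no preformed store, so the amount in the supernatant at 30 minutes is a good measure of new synthesis. DMSO is matched, and the dose range covers both plateaus. The fitted IC50 should therefore match the concentration that halves leukotriene synthesis in these cells under these conditions, about 1 µM, within ordinary assay error.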